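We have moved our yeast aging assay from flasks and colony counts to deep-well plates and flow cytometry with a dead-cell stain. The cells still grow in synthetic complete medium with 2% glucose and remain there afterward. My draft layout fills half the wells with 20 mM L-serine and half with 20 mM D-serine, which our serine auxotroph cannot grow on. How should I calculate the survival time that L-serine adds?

Most people would subtract the D-serine lifespan from the L-serine lifespan, but that probably understates the gain. At 20 mM, D-serine can prolong survival despite being unable to replace the nutrient. Expect L to last longest, then D, then untreated cells.

Add untreated wells and run both isomers at 5, 10, 20 and 30 mM. At each dose, report three differences with confidence intervals: L minus untreated for total benefit, D minus untreated for control activity, and L minus D for stereospecific advantage. The evidence for this ordering is narrow, so confirm it in your plates.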